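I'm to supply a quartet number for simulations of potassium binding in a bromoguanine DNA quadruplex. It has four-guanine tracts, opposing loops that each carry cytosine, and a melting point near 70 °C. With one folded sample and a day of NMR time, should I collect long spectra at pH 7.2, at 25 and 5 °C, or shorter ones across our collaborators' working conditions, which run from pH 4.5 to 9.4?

Partial melting needn't concern me so far below 70 °C. More relevant is that I'd be counting nuclei next door to bases able to accept a proton. Repeated switching of a neighbour's charge can widen a line so much that extra scans won't find it.

Those opposing cytosines could form a pair on the end quartet. In at least one fold, this arrangement blanks all four of that quartet's iminos near neutrality, probably by protonation exchange. I could hand over three quartets instead of four, and the model would lack a potassium site.

The 5 °C spectrum wouldn't protect me, as cooling may fail to arrest the loops. I'll take the shorter spectra, at 25 °C and pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, adjusting the sample without refolding it. I expect the largest imino area below 6. There I'll divide one conformer's Hoogsteen total by four times its one-proton area, and pass the number on provided that the aromatic peaks show the same conformers in the same proportions at 7.2.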